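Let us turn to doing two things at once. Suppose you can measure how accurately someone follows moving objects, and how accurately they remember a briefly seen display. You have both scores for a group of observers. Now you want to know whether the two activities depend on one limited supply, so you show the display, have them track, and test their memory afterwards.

Read those results hastily and you may announce that tracking is independent, because only memory got worse. Yet you built that inequality into the trial. Memory had to last through all of tracking, and your observers were free to put tracking first. The cost can land on memory even when difficulty is calibrated and the tracking answer precedes any other.

Remember three moves. Begin together, with memory items and tracking cues on one screen. End together, with both probes visible. Only then ask for one answer, selected at random. Nobody knows which task will count, and no first response can spoil a second.

Keep both tasks below ceiling, and measure baselines with the same displays. For each person and task, subtract dual-task log odds from single-task log odds, where log odds are ln[p/(1−p)]. Positive costs on both sides show mutual interference, though they do not locate the shared stage.

The evidence here is slim, and it does not separate the benefit of timing from other design changes. Examine your observers individually.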